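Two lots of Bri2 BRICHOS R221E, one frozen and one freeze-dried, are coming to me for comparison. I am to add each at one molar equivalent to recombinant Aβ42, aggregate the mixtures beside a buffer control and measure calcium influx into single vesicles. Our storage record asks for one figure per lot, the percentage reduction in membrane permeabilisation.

The natural first move is to compare treated with untreated samples, and here that is right. BRICHOS does suppress already formed, strongly permeabilising Aβ42 oligomers in this assay, which would matter if I were deducing their origin from the lost signal. But the record asks only how much damage falls. Preventing oligomers and disabling them both count towards that.

I'll use matched sampling times and my normal replicates, calculate 100 × (1 − treated influx/control influx) from background-corrected readings, and enter the figure for each lot.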